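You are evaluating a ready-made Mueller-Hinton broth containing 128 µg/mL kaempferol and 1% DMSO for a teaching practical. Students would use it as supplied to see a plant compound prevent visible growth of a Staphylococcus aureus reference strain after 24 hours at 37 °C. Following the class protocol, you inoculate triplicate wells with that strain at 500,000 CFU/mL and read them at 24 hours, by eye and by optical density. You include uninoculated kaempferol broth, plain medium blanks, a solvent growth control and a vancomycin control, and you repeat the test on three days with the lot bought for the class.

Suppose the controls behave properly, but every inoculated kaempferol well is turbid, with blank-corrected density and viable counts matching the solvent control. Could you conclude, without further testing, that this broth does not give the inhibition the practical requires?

Kaempferol dissolves poorly in water, and at 128 µg/mL in only 1% DMSO it could cloud a well by precipitating. Its colour could also contribute to an optical reading. However, the uninoculated kaempferol broth accounts for both, and the viable counts match the solvent control. Particles of compound do not form colonies, so the turbidity reflects real growth.

Could the test have been unfair to the broth? An excessive inoculum can overwhelm an inhibitor, but 500,000 CFU/mL is the standard density and the one the class will use. Vancomycin shows that inhibition is detectable in this setup, while the plain blanks argue against contaminated medium. With the same outcome in triplicate on three days, I cannot reasonably blame a stray pipetting error, and there is no partial effect at 24 hours that might tip into a clear well on another occasion.

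What I do not know is how much dissolved, intact kaempferol the bacteria encountered. Some may have settled out in storage, stuck to the plastic, bound to broth components or oxidised during a day at 37 °C. It might even have slowed growth early, before the cultures caught up. Those possibilities would matter a great deal if I wanted to claim that kaempferol at this concentration is inactive against the strain. But the students will use this lot as supplied, with the same protocol and the same reading time, so any such losses will occur in their wells too. Measuring the dissolved compound might explain the failure, yet no result of that measurement would make their wells clear.

Another lot or formulation might behave differently, and my results cannot speak for those. I have, though, tested the very material bought for the class by rehearsing exactly what the class would do. So yes, I would conclude with high confidence, and without further testing, that this broth as supplied does not give the inhibition the practical requires, and I would not use it for that demonstration.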